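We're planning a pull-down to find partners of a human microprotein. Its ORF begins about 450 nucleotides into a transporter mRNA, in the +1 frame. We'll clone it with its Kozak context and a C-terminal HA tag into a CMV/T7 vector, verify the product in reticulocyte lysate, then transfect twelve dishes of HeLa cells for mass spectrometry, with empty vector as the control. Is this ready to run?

Your plan shortens a natural message, checks it in one setting, and then relies on it in another. Sequence discarded as packaging sometimes contributes to function, and a simplified assay may not reveal the loss. Here the discarded part is almost everything ahead of the ORF, and the simplified assay is the lysate. You could pass that check, harvest twelve dishes containing hardly any bait, and decide that the microprotein has no partners.

In cells, ribosomes can skip the start of an internal ORF that retains only its Kozak context. Native upstream sequence can restore expression even though it brings competing AUGs. That advantage can be clear with plasmids, weaker with transfected mRNA and reversed in lysate. Nobody knows why, and many small ORFs do well alone, but it justifies a pilot.

Transfect a well each with your present design, a version extending to the transcript's native 5′ end, and that longer version with its upstream AUGs mutated. Give them the same tag and 3′ sequence, and measure both HA signal and mRNA. The AUG-free native leader is the best candidate for yield. Confirm that the band depends on the microprotein's own start codon, then scale up whichever plasmid performs best in HeLa cells.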